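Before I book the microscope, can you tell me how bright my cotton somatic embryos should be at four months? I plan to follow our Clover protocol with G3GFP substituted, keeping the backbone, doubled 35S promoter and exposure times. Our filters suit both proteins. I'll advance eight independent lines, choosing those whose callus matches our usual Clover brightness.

A spectral mismatch is what people usually fear after such a swap, but your filters cover both proteins.

The weaker link is using a match at the beginning of development to forecast a match at the end. Related markers need not respond alike when their host cells differentiate. Your callus screen may therefore overpredict embryo brightness, leaving you to mistake eight good lines for silenced ones.

Expect pale embryos. G3GFP fades during cotton somatic embryogenesis, whereas Clover and sfGFP remain strong with the same vector and promoter. Why is unknown, and qualitative evidence from one cultivar can't give you a number. Since doubled 35S performs well at four months, suspect the protein first.

Keep Clover if you can. If you need G3GFP, raise several Clover lines beside it and image both as callus and stage-matched embryos, using unchanged settings and subtracting empty-vector background. A declining G3GFP-to-Clover ratio across lines would implicate the variant.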